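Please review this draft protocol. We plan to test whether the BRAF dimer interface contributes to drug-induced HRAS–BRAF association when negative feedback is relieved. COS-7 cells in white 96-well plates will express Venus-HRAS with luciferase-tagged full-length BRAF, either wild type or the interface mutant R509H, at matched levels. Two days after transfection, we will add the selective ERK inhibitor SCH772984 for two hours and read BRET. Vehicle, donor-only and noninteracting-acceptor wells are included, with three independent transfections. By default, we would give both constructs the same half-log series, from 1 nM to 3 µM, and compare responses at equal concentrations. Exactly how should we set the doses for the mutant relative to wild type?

A separate dose range would be justified if R509H changed the concentration needed to engage the drug's target. That can happen with RAF inhibitors, whose binding is coupled to dimerization. SCH772984, however, binds ERK, which is the same endogenous protein in both sets of wells. Equal concentrations should therefore give essentially equal fractional inhibition.

Drug depletion could disturb this only at the bottom of the series. Assuming 20,000 cells of 2 pL each and about 1 µM ERK, a well contains roughly 40 fmol of target, against 100 fmol of drug in 100 µL at 1 nM. Depletion by ERK becomes minor by 10 nM and is shared by both constructs. With cellular potency expected in the tens to low hundreds of nanomolar, 3 µM should approach saturation, and going higher for the mutant would mainly invite off-target effects.

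Timing is also adequate. Feedback phosphorylation and RAS nucleotide loading turn over in minutes to tens of minutes, so two hours allows the response to develop while leaving little time for the matched expression levels to diverge.

R509H may signal less and so begin with less feedback to relieve. That could change the baseline or amplitude, but extra inhibitor cannot remove feedback that is absent. The vehicle wells will show the starting association, and the top of each curve compares the constructs with ERK largely inhibited in both. Even a threefold shift in midpoint is only one step in a series spanning 3,000-fold. Adjusting doses to equalize the responses could instead conceal the interface contribution being tested.

There is little risk that equal dosing will misrepresent the mutant. Both constructs should receive the same half-log series from 1 nM to 3 µM and be compared at equal concentrations, as drafted.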